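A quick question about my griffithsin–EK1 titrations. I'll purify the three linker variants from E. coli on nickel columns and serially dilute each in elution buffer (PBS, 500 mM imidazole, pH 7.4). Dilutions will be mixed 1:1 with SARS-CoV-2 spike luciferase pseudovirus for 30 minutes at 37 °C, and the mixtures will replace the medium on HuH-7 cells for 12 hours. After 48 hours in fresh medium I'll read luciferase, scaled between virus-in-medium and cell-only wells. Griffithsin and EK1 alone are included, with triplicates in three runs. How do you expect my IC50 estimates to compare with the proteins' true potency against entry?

Luciferase in this assay reports entry only if the cells stay healthy enough to express it, so anything that harms them looks like inhibition. Scaling to virus-in-medium wells assumes that the protein is the only meaningful difference between those wells and the test wells.

Could the proteins themselves be toxic? Griffithsin and EK1 are generally well tolerated at antiviral concentrations, so I wouldn't expect that to dominate. The buffer is another matter. You're diluting in 500 mM imidazole, so every point in the series has the same amount, and mixing 1:1 leaves 250 mM. That mixture replaces the medium, so there is no further dilution for 12 hours.

That adds roughly 250 to 300 mOsm, about doubling normal osmolarity. Imidazole is also a membrane-permeant weak base that raises endosomal pH, which would itself hinder this virus's entry into HuH-7 cells. I'd expect severe injury and extensive cell loss, and fresh medium afterwards won't bring dead cells back. Your virus-in-medium controls escape all of this.

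So I expect luciferase near background across the whole titration, even where there is hardly any protein. It will read as almost complete inhibition at every dose, with IC50s that either cannot be fitted or appear to lie below your lowest concentration. The proteins would look far more potent than they are, and you couldn't rank the linkers. Griffithsin and EK1 alone would look the same if diluted this way, and repeat runs would just reproduce the artefact.

I'd desalt or dialyse the proteins into PBS, remeasure their concentrations, and dilute them in culture medium with the PBS fraction held constant. Use matching vehicle in the virus controls and run a viability plate alongside. A buffer-only control under the present conditions would expose the problem, but you need to remove the imidazole to get usable IC50s.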